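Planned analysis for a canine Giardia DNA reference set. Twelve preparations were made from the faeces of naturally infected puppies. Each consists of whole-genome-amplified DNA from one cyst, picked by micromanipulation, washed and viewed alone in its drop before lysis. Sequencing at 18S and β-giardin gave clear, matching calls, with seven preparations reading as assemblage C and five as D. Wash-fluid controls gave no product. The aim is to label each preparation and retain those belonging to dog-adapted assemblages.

The matching calls will be taken as final. Had the DNA been extracted from whole stool, zoonotic status would remain open until an assay capable of exposing B had succeeded, because both PCRs can miss B cysts among more readily amplified ones. Here each tube began with one washed cyst, which removes that competition between co-infecting parasites.

After routine read-quality checks, we will label seven preparations C and five D, and retain all twelve without extra genotyping. Each label describes its preparation and makes no claim about everything the donor puppy carried.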